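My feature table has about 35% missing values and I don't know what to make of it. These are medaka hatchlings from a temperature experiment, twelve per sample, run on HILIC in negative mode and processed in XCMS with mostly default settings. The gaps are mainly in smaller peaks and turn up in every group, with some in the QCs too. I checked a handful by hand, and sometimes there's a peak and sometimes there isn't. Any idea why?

Most likely XCMS is missing small peaks that are really there, while others fall below the detection limit. That fits your manual checks, and 35% is common before gap filling. Pooled QCs contain the same material each time, so gaps there point to a technical cause.

Start with peak detection, since the defaults rarely suit HILIC. In centWave, set peakwidth from your own narrowest and broadest peaks, perhaps 5 to 60 seconds, with ppm around 5 to 10 for an Orbitrap or 15 to 30 for a TOF. If weak peaks are still missed, lower snthresh from 10 to about 5 and check that the prefilter isn't excluding them.

The next suspect is retention drift splitting one compound across features. Look for nearly identical masses at neighboring times with complementary gaps. Align the runs, then regroup with bw around 5 to 10 seconds, wide enough to cover the remaining drift, and minFraction at 0.5 with your temperature groups defined. Finally, run fillChromPeaks, which integrates the raw signal in each gap and often makes the biggest difference.

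To tell these apart quickly, overlay chromatograms for 20 patchy features across your QCs, with the detected peaks marked. A clear but unmarked peak means detection settings, a marked peak missing from its feature means alignment or grouping, and no peak means too little signal. Also plot missing values per sample against injection order and total signal. A rise through the run suggests fading sensitivity, while isolated weak samples suggest less tissue or poorer extraction.

Afterward, keep features detected in about 80% of at least one group, with QC variation below 30% and signal at least three times the blank. Count detections before filling, because filling also integrates noise. Impute the remaining low-level gaps with QRILC or half the minimum, and check that your findings hold without them. If important compounds remain too faint, try a more concentrated extract or a targeted run.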